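**Designing a NEDDylator for a membrane E3 ligase**

A NEDDylator fuses part of an E3 to the NEDD8 E2, UBE2M, so that bound proteins acquire tagged NEDD8 for purification and mass spectrometry. The obvious design deletes only the RING, keeping the membrane region to preserve location and substrate contacts. Building only that fusion risks leaving you with little to screen.

For the multipass ER ligase AMFR/gp78 in transfected cells, the RING-deleted fusion is expressed but labels poorly, and does not detectably modify FAF2, a known membrane-anchored substrate. Short fusions carrying the cytosolic, ubiquitin-binding CUE domain, alone or with the E2-binding G2BR region, give more total labeling and do modify FAF2. A membrane substrate therefore does not always need a membrane-anchored fusion.

**Why**

The cause is unknown. Shortness itself may help transfer, or the long fusion may be misfolded, mislocalized or badly oriented. CUE might also capture ubiquitinated proteins broadly, so more labeling need not mean better capture of true substrates.

**What to do**

1. Build fusions from short, RING-free cytosolic fragments alongside the full RING deletion. For AMFR, use CUE and CUE+G2BR.
2. Express them side by side with His-biotin-tagged NEDD8 in cells lacking the E3, with the unfused E3 as a baseline.
3. Before mass spectrometry, blot for the fusion, total NEDD8 conjugates and modification of a known substrate. If only total labeling rises, it may be background, or the fragment may lack that substrate's binding site. Unfused UBE2M and a binding-defective fusion control for labeling that doesn't depend on binding.
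4. Screen two active constructs if possible. Purification on nickel and then streptavidin works. The length of a hit list doesn't tell you which construct is more specific.
5. Look for known partners, such as FAF2 and BAG6 for AMFR. Don't count the E3 itself, whose peptides probably come from the fusion.
6. Validate new hits by endogenous co-immunoprecipitation, purified-protein binding, and denaturing ubiquitination assays with and without E3 overexpression. AMFR lacking its membrane region works for the binding test.

**Limits**

This ranking is qualitative and rests on one ligase and one benchmark substrate. It isn't established for other membrane E3s, especially those without a CUE domain, or for substrates recognized within the bilayer.

For any membrane E3, include short fragments from the start. Advance whichever fusions, long or short, both raise total labeling and modify a known substrate. If none does, redesign before screening.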